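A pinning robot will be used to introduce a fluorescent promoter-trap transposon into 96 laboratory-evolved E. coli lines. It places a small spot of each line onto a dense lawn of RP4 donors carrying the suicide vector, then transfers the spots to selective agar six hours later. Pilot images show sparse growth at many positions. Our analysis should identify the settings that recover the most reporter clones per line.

Growth at each position requires recipients to acquire an insertion and survive the lawn. Because the vector lacks entry exclusion, surplus donors can kill them through repeated mating, so thickening the lawn may backfire.

We will express trbK from within the transposon, using recipient-active signals, to limit repeat mating. Both vectors will be tested in triplicate at 1:1, 10:1 and the lawn's ratio, with recipient input and time fixed. After donor counterselection, we will calculate survival relative to donor-free spots and rank settings by edited cells per spot. Editing gains above 10:1 remain unproven.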